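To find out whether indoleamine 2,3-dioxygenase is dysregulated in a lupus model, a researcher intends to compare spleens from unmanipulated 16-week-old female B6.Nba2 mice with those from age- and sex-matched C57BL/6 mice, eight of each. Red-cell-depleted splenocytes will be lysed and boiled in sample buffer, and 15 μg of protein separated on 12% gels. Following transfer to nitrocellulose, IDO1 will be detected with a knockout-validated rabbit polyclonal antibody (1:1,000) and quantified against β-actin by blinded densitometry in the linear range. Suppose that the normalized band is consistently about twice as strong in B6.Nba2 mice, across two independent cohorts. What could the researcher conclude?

Actin-normalized blotting works most simply in uniform cultured cells, where equal protein means comparable cells and little else runs near the target. Your splenocytes differ in two ways. First, they are a mixture, with IDO1 concentrated in minor dendritic and other myeloid populations. Lupus-prone spleens change in composition, so a doubling of those cells' share could plausibly contribute. That affects the explanation for the increase, but the lysate would still contain more IDO1.

Second, these spleens may contain extra immunoglobulin, whose 50 kDa heavy chain runs near IDO1 at roughly 45 kDa. To explain your result, the anti-rabbit secondary would have to bind mouse IgG strongly and the bands would have to merge. That is unlikely with washed cells and a resolving 12% gel, and a secondary-only blot would check it.

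A blot also counts inactive enzyme, such as IDO1 lacking haem. This would matter for a claim about tryptophan catabolism, but it cannot create a false difference in abundance.

You could conclude that IDO1 protein is about twice as abundant, relative to actin, in splenocytes from 16-week-old female B6.Nba2 mice, which supports altered splenic IDO1 expression in this model. Sorted populations would show whether this reflects more expressing cells or more per cell, and kynurenine production would show whether activity follows.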